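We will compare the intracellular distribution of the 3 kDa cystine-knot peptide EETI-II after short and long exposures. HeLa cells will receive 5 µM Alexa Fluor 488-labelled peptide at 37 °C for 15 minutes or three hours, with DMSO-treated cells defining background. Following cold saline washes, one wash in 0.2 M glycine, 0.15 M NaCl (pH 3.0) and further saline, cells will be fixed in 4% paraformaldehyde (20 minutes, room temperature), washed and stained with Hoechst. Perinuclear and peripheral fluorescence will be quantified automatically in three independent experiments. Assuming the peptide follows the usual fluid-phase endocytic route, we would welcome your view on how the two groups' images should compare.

Let's follow the cargo. By 15 minutes, fluid-phase material mostly occupies early endosomes. After three hours of continuous exposure, those are still filling, but much more has accumulated in late endosomes and lysosomes near the nucleus.

Would fixation treat both pools equally? A small peptide with few free amines may crosslink poorly, and preferential loss from one compartment wouldn't cancel between groups. However, we use no detergent, and the charged conjugate crosses membranes poorly. Some leakage is possible, but it would have to be extensive and selective to erase the expected shift.

Our DMSO cells also don't account for surface-bound peptide, which would matter more in the dim, early sample. The acid and saline washes should remove most of it, and Alexa 488 is essentially insensitive to endosomal pH, so neither surface signal nor acid quenching should distort the comparison much.

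We therefore expect faint, scattered, relatively peripheral puncta at 15 minutes, and brighter, more numerous puncta with a higher perinuclear fraction at three hours. Peripheral signal should persist because uptake continues, with little in the nucleus or diffuse cytosol. Comparing the perinuclear share of total fluorescence will separate redistribution from simple accumulation.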